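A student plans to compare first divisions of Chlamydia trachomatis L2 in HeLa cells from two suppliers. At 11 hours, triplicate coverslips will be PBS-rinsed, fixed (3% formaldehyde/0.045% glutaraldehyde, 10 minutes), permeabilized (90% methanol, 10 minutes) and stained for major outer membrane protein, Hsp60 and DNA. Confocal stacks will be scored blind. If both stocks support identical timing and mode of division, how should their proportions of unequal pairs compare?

Let's start with what this preparation assumes. Aldehyde fixation followed by solvent is routine for cultured cells, and we trust bacterial shapes after such treatment largely because a peptidoglycan wall holds them. Chlamydial reticulate bodies have no conventional sacculus, and their outer membrane lacks the extensive disulfide cross-linking of elementary bodies. Could methanol therefore shrink one half of a pair and make it look unequal?

We should follow the order of events. During the rinse, the bacteria are sheltered inside host cells in isotonic buffer. Formaldehyde and a little glutaraldehyde then cross-link their proteins before the methanol arrives. Some shrinkage is plausible, but uniform shrinkage preserves the ratio between partners. Even uneven shrinkage would affect the absolute percentage in both stocks. To separate them, it would have to act differently on the same bacterial strain depending on the HeLa supplier, and we have little reason to expect that in thin, identically treated monolayers.

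We might also worry that a single time point catches different stages, since a budding pair becomes more equal as the daughter grows. HeLa stocks do drift, but we have stipulated identical timing, so both are sampled at the same mix of stages. Full stacks also let us distinguish a small partner from one lying partly outside a focal plane.

We should therefore expect the same proportion of unequal pairs in both stocks, within sampling error. The comparison is sound as planned, using one size criterion and measuring each partner through its full depth.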